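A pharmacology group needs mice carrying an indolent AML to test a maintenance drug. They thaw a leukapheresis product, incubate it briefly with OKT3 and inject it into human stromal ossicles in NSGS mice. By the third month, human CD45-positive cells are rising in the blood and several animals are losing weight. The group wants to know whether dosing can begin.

**Does this signal justify dosing?**

It does not, because CD45 also marks T cells. Score cells bearing CD33, CD34 or CD14 separately from those bearing CD3. At least 1% human myeloid or CD34-positive cells indicates engraftment, whereas 1% T cells indicates expansion. Assess the affected mice promptly against humane endpoints.

**Why might T cells grow despite the antibody?**

OKT3 pretreatment can fail after injection into an ossicle or bone, letting graft-versus-host disease overtake indolent leukemia. Coated cells may escape clearance there, although that explanation is untested.

**How should the next cohort be prepared?**

Change to intravenous delivery, which seeds ossicles about equally well without irradiation. Use ossicles aged 4–8 weeks. Add 1 µg OKT3 per million cells for 15–30 minutes, leave them unwashed and give 0.4–1.0 million per mouse. Evidence is sparse and laboratories disagree, so first try this same product in a few animals, tracking CD3 monthly and examining ossicles individually at about 30 weeks.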